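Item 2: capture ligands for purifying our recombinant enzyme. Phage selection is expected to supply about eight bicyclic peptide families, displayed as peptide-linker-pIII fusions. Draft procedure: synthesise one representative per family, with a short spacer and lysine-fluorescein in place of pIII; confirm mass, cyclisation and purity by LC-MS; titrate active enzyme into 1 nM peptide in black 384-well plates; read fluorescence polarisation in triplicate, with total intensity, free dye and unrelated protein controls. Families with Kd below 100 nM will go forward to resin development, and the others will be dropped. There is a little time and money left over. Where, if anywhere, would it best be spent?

The spacer and lysine occupy the position that held pIII, so attachment there is unlikely to obstruct binding, and the same position can later face the resin. The spacer also lets the dye rotate, which may shrink the polarisation window, although a smaller window does not itself shift the midpoint. LC-MS covers failed synthesis and cyclisation, and 1 nM tracer is too dilute for depletion to matter near a 100 nM cutoff.

The plate can adsorb peptide, and the enzyme can quench the dye or add background fluorescence, but substantial effects should appear in total intensity. Added protein can also raise viscosity or bind indiscriminately, which the free dye and unrelated protein controls address.

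Fluorescein, however, is also a large, anionic aromatic group, held by a short spacer beside the enzyme surface. It was absent during selection and will be absent from the resin. Contact with a neighbouring basic or hydrophobic patch could be far too weak to register with free dye, yet strengthen binding considerably once tethered. About 1.4 kcal/mol is enough to turn a 500 nM peptide into a 50 nM conjugate. The unrelated protein would lack that site, and intensity need not change. Repulsion could equally push a good ligand over the cutoff. Every control could therefore pass while families were kept or dropped on the affinity of the wrong molecule.

Phage selection suggests that the peptides bind without dye, but does not establish on which side of 100 nM they fall. More replicates would only measure any bias more precisely.

The remaining resources should go to dye-free versions of the eight representatives, with the lysine side chain acetylated, titrated in competition against their labelled counterparts. An exact competition fit using each measured tracer affinity will give the unlabelled Kd. Where the values agree, the original decision stands. Where they differ, the dye-free value should decide, and a family whose tracer binds too poorly to permit competition should be held as unresolved.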